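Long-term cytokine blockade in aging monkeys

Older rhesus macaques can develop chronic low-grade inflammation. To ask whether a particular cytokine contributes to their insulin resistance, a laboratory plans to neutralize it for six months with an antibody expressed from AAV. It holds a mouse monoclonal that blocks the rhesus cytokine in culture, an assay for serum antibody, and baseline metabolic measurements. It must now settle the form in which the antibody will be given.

The first candidate should retain the original mouse variable domains and be tried in a few animals without immunosuppression. Such chimeras can persist for many months in macaques. That knowledge rests on scant experience with cell depletion in SIV-infected animals, so persistence during cytokine blockade in uninfected ones must be checked directly.

It may seem safer to replace the frameworks and suppress immunity from the outset, given how often vectored HIV antibodies provoke anti-drug antibodies. Yet their unusual mutation load makes them a potentially pessimistic comparison. Framework replacement may sacrifice neutralizing potency, while immunosuppressants alter inflammation and often glucose metabolism.

Prepare the pilot as follows.

1. Carry over the variable domains intact. Among equally useful clones, prefer the least mutated.
2. Add rhesus constant regions and tag the heavy chain at its C terminus. The starting format is IgG1 with LS substitutions for longer half-life. Since IgG1 can kill coated cells, check whether the cytokine also occurs on cell surfaces.
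3. Assemble a cassette containing the CMV enhancer/chicken beta-actin promoter, a furin-P2A junction between chains, and three miR-142 target sites in the 3′ untranslated region.
4. Express combinations of native and codon-optimized chains. Keep the highest producer after confirming binding and neutralization.
5. Screen for animals that lack AAV9 antibodies and carry only target variants the antibody recognizes.
6. Distribute a total of 3 × 10^12 genome copies/kg of AAV9 over six muscle sites.
7. Measure serum antibody, anti-drug antibodies, and cytokine activity for the entire six months.

Establish the required concentration independently, because a level that depletes rare cells may not neutralize an abundant ligand. Some decline from peak expression and a minor anti-drug response are compatible with success. Reserve further engineering for a growing response accompanied by steep antibody loss and renewed cytokine activity.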